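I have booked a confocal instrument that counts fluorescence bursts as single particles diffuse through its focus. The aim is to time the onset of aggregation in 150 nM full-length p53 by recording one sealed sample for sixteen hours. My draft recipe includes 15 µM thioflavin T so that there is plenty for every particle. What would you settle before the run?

Start with 1 µM thioflavin T instead of aiming for plenty. Whatever the detector, 10 µM or more can suppress dilute p53 assembly, so scarce bursts could reflect inhibition by your dye.

Confirm the choice by incubating your protein with 0, 0.5, 1, 5 and 10 µM dye. Top every sample up to 10 µM immediately before the final reading, so that all are stained equally, and compare burst frequency and brightness. Use the smallest amount that gives detectable bursts during growth and reproduces the result of incubating without dye.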